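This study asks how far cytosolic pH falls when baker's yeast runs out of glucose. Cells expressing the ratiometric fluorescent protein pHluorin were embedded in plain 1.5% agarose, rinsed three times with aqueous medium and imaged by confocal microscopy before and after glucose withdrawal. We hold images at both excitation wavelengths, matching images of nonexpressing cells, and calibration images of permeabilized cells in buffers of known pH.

We will use standard ratiometric analysis. Agarose that has been covalently dye-labeled can retain unreacted dye through weeks of aqueous washing, and then needs solvent purification and a photobleaching test. Our agarose is plain and the cells make the fluorophore themselves, so there is no labeling residue to remove.

For each cell, we will subtract the nonexpressing-cell background in each channel, take the excitation ratio and convert it to pH with the calibration curve. We will report the mean change after withdrawal, treating independent cultures as replicates.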